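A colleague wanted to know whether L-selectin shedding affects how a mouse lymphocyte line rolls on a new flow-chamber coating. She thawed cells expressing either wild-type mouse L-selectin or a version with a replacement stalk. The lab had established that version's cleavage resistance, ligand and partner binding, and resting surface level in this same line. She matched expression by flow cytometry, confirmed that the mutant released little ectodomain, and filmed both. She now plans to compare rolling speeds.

Her plan is sound, and she should proceed. A reviewer has reason to hesitate when a replacement that protects one protein is assumed to protect a relative. The relative may still be cut, and it may lose a partner that controls its surface level, producing a defect unrelated to shedding. That situation calls for locating the relative's own cleavage site and screening smaller changes.

Here, the replacement was characterized in the very protein and cell line she is using, with binding checked alongside cleavage. Her own controls also show that the thawed cells behave as expected. A new chamber coating gives her no reason to redesign the receptor.

She should compare the lines at equal shear stress and coating density, and track cells without knowing their identity. For each cell, speed is the distance rolled divided by the elapsed time. She should then take the median for each run and compare across independent runs. A reproducible difference can reasonably be read as an effect of reduced shedding on this coating.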